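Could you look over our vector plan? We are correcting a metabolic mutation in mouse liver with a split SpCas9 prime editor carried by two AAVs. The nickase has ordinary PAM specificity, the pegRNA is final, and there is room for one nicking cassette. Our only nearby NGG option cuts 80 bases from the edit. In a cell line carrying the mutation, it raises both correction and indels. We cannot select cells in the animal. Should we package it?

Hold off until you have searched NAG sites. Your current guide nicks uncorrected alleles as well, allowing paired nicks and indels. Splitting the editor does not change its PAM rules, and weak NAG recognition may be enough.

On the corrected allele, list NAG protospacers on the strand opposite the pegRNA's. Prioritize those whose PAM the correction creates, or whose ten PAM-proximal bases it changes, since they should mostly wait for editing. Precedent is slim, so screen them in your cell line. Package one only if it beats the pegRNA alone within your indel limit.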